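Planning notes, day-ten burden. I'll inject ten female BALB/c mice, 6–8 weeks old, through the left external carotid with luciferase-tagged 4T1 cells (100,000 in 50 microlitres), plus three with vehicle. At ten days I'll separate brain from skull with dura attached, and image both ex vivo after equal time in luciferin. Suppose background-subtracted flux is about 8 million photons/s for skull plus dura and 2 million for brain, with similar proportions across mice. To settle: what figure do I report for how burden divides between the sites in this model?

Combined flux is 8 + 2 = 10 million photons/s, so skull plus dura contributes 80% and brain 20%. Each mouse supplies both measurements, so differences in delivered dose or overall growth largely cancel in the fraction. Similar proportions across mice mean that one heavily burdened animal isn't driving it.

Could the two tissues report their tumour cells unequally? Bone scatters light, and deposits deep in the brain lose some signal and receive luciferin more slowly. However, separating the tissues removes the main distortion, which is viewing brain through skull, and both have the same substrate time. Brain would have to be under-read fourfold relative to skull just to make the sites equal. As a rough illustration, a 1.5-fold relative loss would move the split to 73:27, with the same site clearly dominant. Expressing the result as a share of signal is sufficient, since I'm not claiming exact cell counts.

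I'll calculate the fraction for each of the ten mice and give the mean and spread, using the three vehicle animals for tissue background. Skull and dura were imaged together, so they stay as one compartment, and the denominator covers only the two sampled sites.

I'll report that, ten days after external carotid injection, about 80% of the combined bioluminescent burden lies in skull plus dura and 20% in brain, a ratio of about 4:1.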